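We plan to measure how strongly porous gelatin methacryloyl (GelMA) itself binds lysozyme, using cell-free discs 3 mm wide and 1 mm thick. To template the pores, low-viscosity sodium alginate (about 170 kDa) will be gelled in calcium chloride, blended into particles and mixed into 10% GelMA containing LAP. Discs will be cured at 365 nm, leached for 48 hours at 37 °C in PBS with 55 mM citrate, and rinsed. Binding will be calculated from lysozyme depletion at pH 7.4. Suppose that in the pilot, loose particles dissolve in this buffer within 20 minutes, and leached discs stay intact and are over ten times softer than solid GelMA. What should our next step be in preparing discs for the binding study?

Your pilot shows that citrate breaks the calcium crosslinks, and the softening suggests that the particles left pores. Neither observation shows that alginate left the discs, since a pocket of dissolved alginate bears about as little load as a pocket of buffer.

Citrate should cross half a millimetre of gel in minutes, so its access is no concern. The released chains are another matter. At 170 kDa, alginate forms coils several tens of nanometres across, whereas the mesh of 10% GelMA is probably around ten. Pores connected to the surface can drain, but enclosed ones must empty by chains threading through the walls, which could take far longer than 48 hours, although results differ between labs on whether alginate this size stays trapped. Lysozyme, only about four nanometres across, should get in readily.

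Would the remainder matter? Each disc holds about seven microlitres. Assuming a third is particles at 2% alginate, that gives roughly 50 micrograms of alginate beside 500 of GelMA. Alginate carries about five micromoles of negative charge per milligram, perhaps ten times the net charge of GelMA, so the two could contribute comparable totals. Lysozyme is strongly positive at pH 7.4, and depletion would credit everything it binds to GelMA. Physiological salt weakens that attraction, but it also weakens the binding you want to measure.

Leftover citrate and LAP are small enough to rinse away, and softness is harmless while the discs stay intact. Longer leaching would do little for trapped chains, whereas cutting them into short fragments should let them escape within hours.

I would therefore add an alginate lyase digestion after leaching, allowing a day for penetration and cleavage, then wash thoroughly. Use a protease-free preparation to protect the gelatin, and confirm clearance on a parallel batch made with fluorescent alginate, comparing digested and undigested discs. Retention is my expectation rather than something your pilot has measured, but I think it likely enough to justify this step before collecting any binding data.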